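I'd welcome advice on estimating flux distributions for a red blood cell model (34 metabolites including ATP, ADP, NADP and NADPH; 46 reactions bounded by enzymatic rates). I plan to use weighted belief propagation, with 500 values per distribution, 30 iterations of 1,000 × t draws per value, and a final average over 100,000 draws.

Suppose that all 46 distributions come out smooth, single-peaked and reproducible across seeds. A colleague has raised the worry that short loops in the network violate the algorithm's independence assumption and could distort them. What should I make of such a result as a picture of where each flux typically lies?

First, let's ask what we're approximating. Mass balance and rate bounds define a convex region, and sampling it uniformly gives single-peaked marginals. Our smooth curves are therefore sensible, although agreement across seeds only shows numerical stability. A bias from loops would reproduce too.

And we do have loops. ATP and ADP share many reactions, as do NADP and NADPH, so the algorithm can count nearly the same constraint twice. How much would that matter? If we multiply a Gaussian by itself, it narrows by about 30% while its centre stays put. More generally, converged Gaussian belief propagation gives exact means even with loops, and the errors fall on the variances. Our bounded, skewed distributions lack that guarantee, but this suggests that widths and tails will suffer first.

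To change where a flux typically lies, the error would have to move its peak by a good fraction of its width. That seems unlikely for most reactions here, since much of red cell metabolism consists of chains tightly tied by mass balance and a few limiting rates. We can remove exactly redundant cofactor balances without changing the feasible region.

So we can take the result as a good approximate picture of where each flux lies among feasible steady states, weighted equally, which need not be where a living cell operates. The loops probably cause modest distortions without overturning that picture. If we need precise tails, hit-and-run sampling is cheap in roughly a dozen free dimensions.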